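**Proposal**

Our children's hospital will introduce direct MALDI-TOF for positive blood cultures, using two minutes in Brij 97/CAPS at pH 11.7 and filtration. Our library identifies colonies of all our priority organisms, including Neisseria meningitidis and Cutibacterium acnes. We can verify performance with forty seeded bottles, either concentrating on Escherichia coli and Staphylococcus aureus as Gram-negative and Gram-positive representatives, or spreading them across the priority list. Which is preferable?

**Review**

Library gaps would be most people's first concern, but your colony identifications dispose of that.

My concern is letting a few representatives vouch for everything that passes through an aggressive cleanup. Such steps tend to remove the least stable material while the familiar standards survive, and the result looks like a true negative. Enzymologists face something comparable when they capture a kinase complex on beads. The complex is recovered, but its bound ADP is probably lost, and the regulators thought to release ADP seem dispensable.

Your two representatives both tolerate the buffer. They could earn the method an excellent score while it repeatedly left other patients' organisms unnamed.

Spread the bottles across the list. This treatment can prevent identification of C. acnes, although it is a thick-walled Gram-positive, and often of N. meningitidis. Both are reportedly lysed and then lost during filtration, so wall type cannot tell you which species to trust. The evidence is thin and other laboratories' findings are mixed, which makes a local check necessary. Test each species in bottles containing blood, with E. coli as the positive control and appropriate containment for meningococci. Report agreement with subculture separately for each, and identify any that fail from colonies of untreated broth, grown anaerobically for C. acnes.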